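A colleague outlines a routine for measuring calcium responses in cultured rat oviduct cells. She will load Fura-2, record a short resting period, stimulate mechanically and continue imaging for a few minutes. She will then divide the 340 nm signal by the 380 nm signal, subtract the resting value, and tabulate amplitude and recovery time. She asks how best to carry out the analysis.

The subtraction step needs a check. Division cancels only decay common to both channels, so the ratio can wander and bias both tabulated quantities. Add an equally long run without stimulation, viewed with and without background removed. Should drift still matter, begin by fitting D(t) = a·exp(−bt) to the whole-field ratio, using only pre-stimulus frames that span at least 10 seconds. The candidate correction is R(t)·D(0)/D(t). Accept it only when an identical window in the unstimulated run forecasts all its later frames.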